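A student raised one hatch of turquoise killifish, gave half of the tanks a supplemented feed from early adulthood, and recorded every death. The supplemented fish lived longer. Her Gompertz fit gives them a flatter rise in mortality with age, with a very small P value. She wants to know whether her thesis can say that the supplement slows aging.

**Can she say so?**

Not yet. She can report longer survival. How that benefit divides between slope and baseline hazard can change sharply between hatches, even when the hazard ratio repeats.

**Why doesn't the P value settle it?**

The parameters compensate, so extra early deaths among treated fish mimic slower aging. Her P value ignores variation between hatches.

**What would settle it?**

She should fit an independent hatch separately, compare slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and compare baseline effects likewise. Classification requires effects that recur in direction and size.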